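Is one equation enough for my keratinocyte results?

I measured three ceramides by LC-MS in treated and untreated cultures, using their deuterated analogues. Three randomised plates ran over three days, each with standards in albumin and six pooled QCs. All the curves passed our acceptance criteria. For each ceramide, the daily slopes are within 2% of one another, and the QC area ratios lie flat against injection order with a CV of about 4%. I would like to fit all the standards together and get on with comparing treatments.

Yes, go ahead with one pooled curve for each ceramide.

The time to avoid pooling is when the response ratio changes as the run proceeds. That can happen to sphingolipids over several days even with their own deuterated standards, and a shared equation then makes early and late samples differ artificially. In that situation, you would convert each sample using the acceptable curve injected closest to it.

Your slopes agree within 2%, though, and your QC ratios stay level between the calibrations. Those observations directly show that the response held steady, which a high r² alone could not do. Switching equations from plate to plate would have no meaningful drift to remove.

Fit the combined standards as R = a + bC with 1/C weighting, where R is the area ratio and C is concentration. Provided your albumin blank is free of these ceramides, obtain each result from C = (R − a)/b. Apply your normal adjustment for protein or cell number, then test the treatment effect. Report the slope agreement and QC precision in your methods.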